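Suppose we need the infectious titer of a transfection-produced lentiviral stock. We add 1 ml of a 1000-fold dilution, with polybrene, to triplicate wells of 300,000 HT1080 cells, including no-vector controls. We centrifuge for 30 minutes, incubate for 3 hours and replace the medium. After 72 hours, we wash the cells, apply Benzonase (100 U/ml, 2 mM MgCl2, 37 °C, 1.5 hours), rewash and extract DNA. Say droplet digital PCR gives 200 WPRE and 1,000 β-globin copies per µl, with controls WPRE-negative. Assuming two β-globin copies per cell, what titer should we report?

The 1,000 β-globin copies represent 500 cells, giving 0.4 vector copies per cell. Both concentrations are below one copy per droplet, comfortably within range. Digital PCR counts multiple copies in a cell, so no further multiplicity correction is needed. The starting cell number is the appropriate multiplier because proviruses replicate with the host genome.

Residual transfer plasmid also carries WPRE, and no-vector controls cannot reveal it. As a rough estimate, the microlitre of stock added might contain 10⁶–10⁸ plasmids. After about three doublings, the well holds around two million cells and nearly a million WPRE copies. A 10% error therefore requires about 10⁵ surviving plasmids. Medium replacement and washing should remove a hundredfold or more, and three days of degradation removes more still. Benzonase at 100 U/ml with magnesium can digest milligram quantities of DNA in this time, against at most about a nanogram of plasmid. Only sheltered or internalised plasmid escapes, and that is likely to be minor at this dilution.

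Unintegrated vector DNA is also counted, but it decays and is diluted by division while proviruses are maintained. At 72 hours it may cause a modest overestimate, unlikely to change the figure severalfold.

The titer is 0.4 × 300,000 cells × 1,000 ÷ 1 ml, so the value to report is 1.2 × 10⁸ transducing units per ml, specified as measured by droplet digital PCR in spinoculated HT1080 cells at 72 hours.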